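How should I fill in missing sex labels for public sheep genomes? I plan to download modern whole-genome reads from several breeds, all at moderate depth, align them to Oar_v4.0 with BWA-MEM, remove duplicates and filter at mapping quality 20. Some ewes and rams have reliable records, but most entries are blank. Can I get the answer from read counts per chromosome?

Yes, but let your recorded animals show you where the boundaries belong. With that processing, the ratio of X to autosomal coverage, Rx, sits near 0.75 in ewes and a little above 0.4 in rams, instead of 1.0 and 0.5. The human rule of XX above 0.80 and XY below 0.60 can therefore leave ordinary ewes blank.

Divide each chromosome's filtered read count by its length. Rx is the X value over the mean of the 26 autosomal values. For its standard error (SE), divide the X value by each autosomal value in turn, then divide the standard deviation of those ratios by √26.

Before labelling anything, plot every genome and highlight the recorded ewes and rams. You want two separate groups, one roughly twice as high as the other, with each recorded animal in its proper group.

If they show the drop, try XX when Rx − 1.96 × SE exceeds 0.65 and XY when Rx + 1.96 × SE is under 0.50, leaving the rest undetermined. Fill in the blanks once that rule gets your recorded animals right.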